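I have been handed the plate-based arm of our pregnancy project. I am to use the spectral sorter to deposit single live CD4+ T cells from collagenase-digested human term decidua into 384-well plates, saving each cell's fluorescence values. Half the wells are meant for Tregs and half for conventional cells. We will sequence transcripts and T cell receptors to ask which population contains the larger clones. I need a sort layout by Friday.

The usual layout would call CD25-high CD127-low cells Tregs, but in decidua some Tregs express CD127 and would never reach a well. Saved fluorescence values cannot give me sequences from cells I discarded. A tidy CD25-negative, CD127-positive, PD-1-negative comparator would also hurt, because it favours resting cells. PD-1-high FOXP3-negative cells are probably expanded conventional effectors, so I could lose the very clones we are asking about.

First, I will stain for viability, CD3, CD4, CD25 and CD26. I will record CD127, PD-1 and TIGIT without letting them exclude anything.

Second, I will display CD25 against CD26 for live CD4+ T cells. Treg wells get CD25-high CD26-low cells. Conventional wells get CD25-low/intermediate cells, which should be mostly CD26-positive, with an unsorted strip between the regions.

Third, before filling any plates, I need to test those regions. The supporting evidence is thin and labs do not all agree. I will put the surface panel on spare cells from the same digest, fix them, and stain FOXP3 and Helios. Then I will locate the double-positive cells on both CD25/CD26 and CD25/CD127 plots.

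Fourth, I will score each candidate gate. Purity is the number of double-positive cells inside it over the total inside it. Recovery is that same numerator over all double-positive CD4+ cells. I will settle the boundaries across several donors using both, since a very pure gate can still miss many Tregs.

Fifth, I will sort a small tube from each region and repeat the nuclear stain. The Treg gate only enriches, so I should check the identity of wells against their transcriptomes. None of this demonstrates suppression.

Finally, any matched blood gets the ordinary gates, CD25-high CD127-low for Tregs and CD25-low CD127-positive for conventional cells. If we change enzyme, tissue or gestational stage, I will validate again.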